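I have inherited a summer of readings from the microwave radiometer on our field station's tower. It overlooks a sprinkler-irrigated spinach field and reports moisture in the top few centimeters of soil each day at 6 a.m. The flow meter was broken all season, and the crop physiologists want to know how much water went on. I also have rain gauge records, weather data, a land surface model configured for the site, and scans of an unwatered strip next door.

I can feed the model candidate amounts and favor those that reproduce the readings. First, though, I need the sprinkler timer settings. Spreading each amount around the clock would be easier, but a trickle can leave modeled soil drier than equal water in bursts, probably through extra evaporation. The average itself shifts, so matching my sampling hour won't cure it, and using a tower instead of a satellite changes nothing. With 0.01 cm³/cm³ potentially worth 20% or more of the total, I could overstate morning watering by half.

Here is my order of work.

1. I'll run equal water under each plausible schedule and compare mean 6 a.m. moisture. Varying the total gives S = Δmoisture/Δirrigation, and my expected error is (actual-schedule moisture − assumed-schedule moisture)/S.
2. I'll give every candidate run, or particle, the timer's hours and days. If those are lost, I'll retrieve under several schedules and report the spread.
3. I'll check model–radiometer offsets on the unwatered strip. I won't rescale the readings to an unirrigated simulation, since that erases my signal.
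4. I'll draw about 100 amounts per window. A range reaching much further above the truth than below would turn noise into extra water, especially in rainy weeks.
5. I'll start with 20-day windows, because initial moisture tends to dominate below about 10 days.
6. I'll weight particles by exp(−Σ(observed − simulated)²/(2σ²)), summed over the window, with σ the observation error standard deviation. Then I'll normalize, subtract rain from the weighted mean water input, and resample states for the next window.
7. I'll recover known synthetic totals under right and wrong schedules, choosing the window length and checking seasonal bias. Excellent weekly correlation can hide an inflated total.

These rough sizes depend on model and site, and other labs' findings are mixed. Anyone reusing these notes should repeat steps 1 and 7.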